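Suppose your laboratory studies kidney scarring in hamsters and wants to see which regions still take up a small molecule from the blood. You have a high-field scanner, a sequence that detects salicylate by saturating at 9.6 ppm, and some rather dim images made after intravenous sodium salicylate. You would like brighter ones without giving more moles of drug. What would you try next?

Try something your sequence cannot see: freshly dissolved aspirin DL-lysine. Esterases make salicylate from it in minutes, so you lose little time, and a precursor may reach tissue better than its product. In healthy mouse kidneys, expect a quicker climb to perhaps three times the contrast. The evidence is slim, and scarred hamster kidneys may differ, so test both compounds intravenously at matched, tolerable molar doses. Follow the fractional water signal loss, minus baseline, for at least an hour. Stop after five minutes and you will probably miss both the peak and the difference.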